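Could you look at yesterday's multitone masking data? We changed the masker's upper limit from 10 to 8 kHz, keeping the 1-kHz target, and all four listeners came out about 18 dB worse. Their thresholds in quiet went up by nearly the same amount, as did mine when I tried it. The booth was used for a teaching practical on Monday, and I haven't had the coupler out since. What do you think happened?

Most likely the playback level has dropped by about 18 dB because something was changed during Monday's practical. I haven't seen the data themselves, but the masker's upper limit cannot affect thresholds in quiet, and those moved by the same amount in five people. If target and masker were both attenuated, masked thresholds expressed relative to the masker would normally change much less, so either your listeners were already close to quiet threshold or the loss affects mainly the target.

Get the coupler out before touching any settings, and photograph the knobs and mixer. Measure the 1-kHz target through the experiment code in each earphone, then the masker separately, and compare with your last calibration. If the readings are about 18 dB low, look for a changed attenuator, amplifier gain or software volume, especially on the target's channel. Next, check for swapped headphones, a different output socket or a half-inserted plug. Restore the setup and recalibrate.

If the hardware is as you left it, run the previous version of the script. Should that give the right level, the edit also changed a scaling factor or loaded the wrong calibration file. If both versions measure correctly, listen for noise from a fan, an open talkback channel or equipment left running, and check that the door seals. Noise could raise both sets of thresholds, although 18 dB should be easy to hear.

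Once it is fixed, measure your own quiet threshold, then run one listener with both the 8-kHz and 10-kHz limits. I would expect little difference between them. Flag yesterday's sessions and repeat them rather than subtracting 18 dB, because the masker may also have been at the wrong level, and masking does not always scale with level. Check any other data collected since Monday as well.

With a shared booth, it is worth marking the knob positions and taking a quick 1-kHz reading at the start of each testing day.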